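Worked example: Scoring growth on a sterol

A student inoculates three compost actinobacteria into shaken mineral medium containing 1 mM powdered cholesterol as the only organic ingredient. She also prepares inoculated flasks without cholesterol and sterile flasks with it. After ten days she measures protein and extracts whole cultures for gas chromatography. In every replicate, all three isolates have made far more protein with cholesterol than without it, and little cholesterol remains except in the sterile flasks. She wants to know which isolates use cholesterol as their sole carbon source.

Begin by looking for negative results. When a strain fails on powdered steroid, it may simply need a carrier, and that pair must be tried with methyl-β-cyclodextrin and with tyloxapol before it is scored. Here every isolate grew and removed the cholesterol. The powder was evidently accessible, and one reproducibly positive condition is sufficient. The student can therefore score her existing data in the ordinary way.

First, calculate net growth for each isolate by subtracting the protein in its cholesterol-free flasks from the protein in its cholesterol flasks. This discounts the inoculum and any growth on nutrients carried over with it.

Second, calculate the fraction removed as 1 − (cholesterol in the culture ÷ cholesterol in the sterile control). Using the incubated control allows for losses that have nothing to do with the bacteria. Because she extracted whole cultures, cholesterol clinging to cells is counted as remaining.

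Third, examine the chromatograms for new peaks and note any accumulating metabolites. Disappearance of the starting compound does not by itself establish complete breakdown.

Fourth, confirm that net growth and removal coincide across replicates, with no other organic substrate present. All three isolates meet this standard, so all three are scored as using cholesterol as their sole carbon source.

Finally, report both quantities and their variation beside the conditions, which were aerobic mineral medium, 1 mM cholesterol powder, no carrier and ten days of incubation. The conclusion applies to cholesterol, the only steroid she asked about. Additional flasks containing carriers could not overturn it, and her experiment is complete.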